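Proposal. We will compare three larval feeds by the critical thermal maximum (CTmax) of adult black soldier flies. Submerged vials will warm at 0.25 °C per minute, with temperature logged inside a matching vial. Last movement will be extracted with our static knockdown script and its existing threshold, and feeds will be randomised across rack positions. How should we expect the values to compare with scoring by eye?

Review. Lag between bath and vial is the obvious concern, but your internal probe covers it. I would look instead at using an inherited cutoff to find the end of a signal. Such cutoffs lose faint true events and admit occasional false ones, in proportions that depend on the recording conditions, and one late intruder is enough to move the end.

For you, a bubble eight minutes after coma adds 2 °C, crediting a feed with tolerance that the flies lack, although the ranking of feeds may survive.

Expect high values as the likelier outcome. Static thresholds can overestimate ramp CTmax even where they call static knockdown early, probably because artifacts after coma outweigh undetected twitches. This rests on one rig, so measure the bias for this assay. Estimate noise from dead flies over the entire ramp, hand-score a subset from every feed, and test for both a method effect and a method-by-feed interaction.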